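When does a lower score mean less of the thing measured? Wheat leaves offer a caution. Reflectance indices can rate the upper face drier than the lower, although a leaf has only one bulk water content. Structure or composition probably affects the wavelengths used.

Gene-silencing hairpins offer another. They can seem weaker when their target sits far from the fluorescent gene in a long reporter, possibly because the RNA folds differently. In both cases, something incidental contributes to the score.

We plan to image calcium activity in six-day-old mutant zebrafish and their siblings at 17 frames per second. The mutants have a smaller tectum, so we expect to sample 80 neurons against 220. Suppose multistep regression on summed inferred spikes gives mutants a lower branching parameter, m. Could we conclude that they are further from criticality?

These groups differ in an input to the calculation, which can separate their scores unaided. Neuron count stands where leaf face and target distance stood, and it pushes the mutants downward. The result could therefore arise with identical dynamics.

Summing a fixed subset of neurons into slow frames can defeat the estimator's tolerance of subsampling. In simulations, m is severely underestimated below about 100 neurons. Matching counts is a logical precaution, though not itself tested.

1. Enlarge the mutant recordings, keeping the frame rate.
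2. Refit random subsets from every fish and plot m against count.
3. Blind to genotype, choose one count where the curves level off, provisionally 125 or more. Report fish excluded for falling short.
4. Average repeated draws at that count, and claim a difference only if it also survives other common counts.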